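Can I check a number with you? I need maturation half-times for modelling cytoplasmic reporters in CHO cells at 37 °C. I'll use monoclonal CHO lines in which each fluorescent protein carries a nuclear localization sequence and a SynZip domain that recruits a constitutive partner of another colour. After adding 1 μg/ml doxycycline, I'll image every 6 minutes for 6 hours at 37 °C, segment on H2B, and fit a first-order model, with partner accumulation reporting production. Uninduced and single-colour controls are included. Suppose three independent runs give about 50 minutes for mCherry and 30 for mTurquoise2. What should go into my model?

Your two signals respond to different events. The already fluorescent partner accumulates in the nucleus when new protein binds and imports it, whereas the target's own colour appears only once its chromophore forms. Induction and import delays are largely shared, so the lag between them reports maturation. If maturation were instantaneous, the normalized curves would rise together. Bleed-through or drifting partner expression could distort that comparison, but your controls cover both.

Could a nuclear rate differ from a cytoplasmic one? Maturation is autocatalytic within the folded barrel and depends mainly on temperature and oxygen, with some pH sensitivity. These are nearly identical in the two compartments, and folding begins in the cytoplasm anyway. Shifting the rate appreciably would take a gradient that the nuclear envelope cannot sustain.

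Slow binding or depletion of the partner could make it underreport production. However, high-affinity coiled coils should pair quickly relative to 30 to 50 minutes, and substantial depletion would show as an early partner plateau with a poor fit. Nothing you describe suggests that.

Use half-times of about 50 minutes for mCherry and 30 minutes for mTurquoise2, with no compartment correction. As first-order constants, k = ln 2 divided by the half-time, these are 0.014 and 0.023 per minute, respectively. Take the uncertainty from your three runs, and keep degradation and growth dilution as separate terms.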